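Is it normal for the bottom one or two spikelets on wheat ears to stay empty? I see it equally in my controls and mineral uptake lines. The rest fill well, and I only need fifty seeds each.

Yes, that is normal. The lowest spikelets lag in development and often stay rudimentary or abort their florets, even in healthy wheat. Since your controls do the same and the rest of the ear fills, there is no reason to blame the mineral uptake lines or change the feed.

Two or three good ears per line should comfortably give you fifty seeds. Bag them before flowering if purity matters, let them ripen fully, and keep a few extra grains to cover germination losses.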